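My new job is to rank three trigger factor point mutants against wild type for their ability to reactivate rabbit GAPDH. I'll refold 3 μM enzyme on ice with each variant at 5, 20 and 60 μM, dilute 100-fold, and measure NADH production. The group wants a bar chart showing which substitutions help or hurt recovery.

I can't build those bars from initial rates. Wild type binds mostly folded GAPDH monomers in competition with tetramer formation, producing a lag that stretches as its concentration rises. A mutant that simply lets go sooner could look like a better chaperone. I don't know yet how these mutants behave, so I need their full traces.

I'll run the 60 μM samples until they stop steepening. My starting guess of 30–60 minutes needs checking, particularly since spent substrate and accumulating product can flatten long runs. Each bar will be the steepest sustained linear slope, as a percentage of the slope from the same quantity of native GAPDH.

High-dose bars could still come out low. For each variant, I'll split a low-dose reaction that lags and top up one cuvette to 0.6 μM chaperone. A matching native pair will expose any direct effect on catalysis.

If topping up only prolongs the wait, I'll rank the variants by recoverable activity. If it reduces the final slope, I'll repeat with equal carryover before ranking them.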